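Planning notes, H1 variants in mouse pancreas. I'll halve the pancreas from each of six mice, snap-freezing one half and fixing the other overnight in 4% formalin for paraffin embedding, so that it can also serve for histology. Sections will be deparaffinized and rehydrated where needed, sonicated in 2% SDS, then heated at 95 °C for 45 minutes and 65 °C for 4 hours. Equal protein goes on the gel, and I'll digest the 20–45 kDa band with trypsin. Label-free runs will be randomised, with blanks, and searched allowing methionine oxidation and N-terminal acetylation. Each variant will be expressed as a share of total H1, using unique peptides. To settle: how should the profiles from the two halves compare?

My first thought is that formaldehyde reacts with lysine, and H1 is unusually rich in it. Crosslinked protein could miss my gel band, and peptides with leftover adducts would escape my search. However, overnight fixation is moderate, and prolonged heating in SDS reverses much of the crosslinking. I am also measuring shares of total H1, so any loss common to all variants cancels. To turn a 20% share into 10%, one variant would have to be recovered less than half as well as the rest. The main somatic variants have similar sizes, lysine contents and chromatin surroundings, so I expect much smaller differences. Individual peptides may suffer more, which matters chiefly for scarce variants quantified from only one or two.

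I also wonder about autolysis, since pancreas is full of proteases and formalin takes time to penetrate. Half a mouse pancreas is thin and loosely lobed, though, and its proteases are mostly stored as zymogens. With prompt fixation and freezing, and the frozen half going straight into SDS, degradation is unlikely to reshape the profile.

I therefore expect the two halves to give closely similar profiles, with the same dominant variants and broadly the same proportions. The paraffin halves may yield fewer peptides and lower intensity, with more scatter or occasional missing values for minor variants. I'll proceed as planned, comparing halves within each mouse using unique peptides detected in both, and treating the shares as relative signals rather than exact molar fractions.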